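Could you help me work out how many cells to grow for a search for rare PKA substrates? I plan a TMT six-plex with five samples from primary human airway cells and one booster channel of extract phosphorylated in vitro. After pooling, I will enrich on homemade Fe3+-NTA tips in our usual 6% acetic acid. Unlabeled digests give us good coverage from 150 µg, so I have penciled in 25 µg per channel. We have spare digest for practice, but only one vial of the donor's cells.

Settle recovery before thawing that vial. Your budget comes from unlabeled peptides, but TMT-labeled phosphopeptides can run through Fe3+-NTA in 6% acetic acid. TiO2 has a similar weakness, and your booster would be lost along with the samples.

1. Label spare digest, desalt it and split it. Load half as usual. For the other half, equilibrate and load in 0.5% acetic acid, near pH 3, without acetonitrile.
2. Wash with 1% trifluoroacetic acid in 80% acetonitrile, then 0.5% acetic acid. Elute with 200 mM ammonium dihydrogen phosphate, desalt, and compare precursor areas.
3. Measure absolute recovery by comparing TMT-labeled phosphopeptide standards added before and after enrichment. Do likewise for your unlabeled workflow, since no universal percentage exists.
4. Set pooled input to 150 µg × unlabeled recovery / labeled recovery, and convert each channel's share to cells using your protein yield.
5. Treat the booster with PKA before digestion, because trypsin destroys its motifs. Quantify by MS3, rejecting peptides with noise-level sample reporters or booster-to-sample ratios of 100 or more.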